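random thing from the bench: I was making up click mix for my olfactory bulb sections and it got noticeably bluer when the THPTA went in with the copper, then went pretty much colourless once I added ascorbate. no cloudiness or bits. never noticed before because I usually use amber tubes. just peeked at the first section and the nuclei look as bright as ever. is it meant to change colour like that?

Yes, that's just what it should do. Dilute copper sulfate is very pale blue, and when THPTA binds the copper(II), it forms a more strongly coloured complex. Ascorbate then reduces it to copper(I), which is essentially colourless and is the form that catalyses the click reaction. With a clear solution and bright nuclei, you can carry on with the rest of your sections.

The colour makes a handy check for future batches. If the mix stays blue after you add ascorbate, the stock has probably oxidised, so make it fresh. If the blue creeps back as the tube stands, air has used up the ascorbate and it's time for a new mix. Keep adding the ascorbate last and use the mix within about 15 minutes, with foil around the clear tube to protect the dye.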